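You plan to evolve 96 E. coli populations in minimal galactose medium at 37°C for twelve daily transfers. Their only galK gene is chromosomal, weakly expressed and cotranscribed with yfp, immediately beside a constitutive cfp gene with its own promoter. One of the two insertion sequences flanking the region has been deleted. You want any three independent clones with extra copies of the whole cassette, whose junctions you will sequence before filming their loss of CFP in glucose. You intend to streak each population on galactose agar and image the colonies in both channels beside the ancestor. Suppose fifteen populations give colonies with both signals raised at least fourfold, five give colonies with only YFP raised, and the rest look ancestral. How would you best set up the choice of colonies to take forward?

A colony can be brighter simply because it holds more cells, and any mutant that uses galactose better may pile up more thickly than the ancestor. That would raise both colours without adding a gene copy. However, fourfold is a lot to get from thickness, and the five populations with only YFP raised give me a useful comparison. They presumably express more galK and grow better too, yet their CFP remains ancestral. Better growth alone is therefore an unlikely explanation for the fifteen.

Could a mutation raise both signals in each cell without amplification? A stronger galK promoter should lift YFP and leave the separately driven CFP alone, which is the pattern in those five. Readthrough or a global change in expression might affect both, but extra copies explain so large a joint rise more easily. Leakage of YFP light into the CFP channel is also hard to sustain when bright yellow colonies can show no extra cyan.

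Deleting one insertion sequence removes the easy route to duplication, but rarer events between short repeats or unrelated sequences can still start an array, which recombination then expands. Such arrays are unstable, and my streaks on galactose maintain the selection that favours them. I may overlook modest duplications among the colonies that look ancestral, or partial amplifications among those with only YFP raised. That would matter if I were estimating how often amplification occurs, but I need just three clones carrying the whole cassette, and I have fifteen candidate populations.

A separate copy number screen would add little, since I will sequence the junctions before filming and have twelve spare populations should a candidate fail. Independence only requires that I avoid taking relatives from the same culture.

The simple screen is good enough, and I expect most or all of my picks to hold up. I will take one well-isolated colony with both signals clearly raised from each of three different populations, keep them on galactose until the glucose experiment, and go on to the junction sequencing.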